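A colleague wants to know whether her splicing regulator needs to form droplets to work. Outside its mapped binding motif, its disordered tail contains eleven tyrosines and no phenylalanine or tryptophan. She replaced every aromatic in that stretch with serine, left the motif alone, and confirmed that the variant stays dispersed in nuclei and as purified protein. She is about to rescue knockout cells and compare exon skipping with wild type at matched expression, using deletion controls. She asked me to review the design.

Her design can go ahead. Wholesale aromatic replacement misleads when it removes a second residue type with its own job. In TDP43, the two tryptophans beside the spared helix support splicing but are dispensable for droplets, so changing only phenylalanines is the sufficient, cleaner test. Her stretch contains only tyrosines, however, so she has already made a single-type substitution and has no rarer aromatics to separate. She should run the rescue as planned. Preserved skipping would argue against a need for condensation, while a defect would, as usual, remain ambiguous.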